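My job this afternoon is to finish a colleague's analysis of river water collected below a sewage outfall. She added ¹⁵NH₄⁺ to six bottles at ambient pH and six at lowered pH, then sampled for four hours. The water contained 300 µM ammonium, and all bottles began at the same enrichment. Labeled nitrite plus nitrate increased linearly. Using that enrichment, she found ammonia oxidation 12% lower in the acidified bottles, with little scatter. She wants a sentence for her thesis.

A hasty verdict that this is just tracer dilution would throw away a sound result. That explanation deserves attention when a natural community recycles a sizable share of its ammonium during the incubation. The ¹⁵N fraction then sinks, and if it sinks further in one treatment, equal oxidation rates look different however tidy the data are.

But these bottles held 300 µM ammonium and ran for only four hours. To pull the average fraction down by 12%, the acidified community would have to release something like 80 to 90 µM of extra unlabeled ammonium in that time. That is implausible for bottled river water. Even a few micromolar would shift the fraction by only about 1%.

So I'll keep her calculation, dividing the ¹⁵N accumulation rate by the initial ammonium fraction, and estimate uncertainty with bottles as the replicates. There is no reason to request nitrite-labeled incubations. Provided the interval excludes zero, she can write that lowering pH reduced ammonia oxidation by about 12% under these conditions.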